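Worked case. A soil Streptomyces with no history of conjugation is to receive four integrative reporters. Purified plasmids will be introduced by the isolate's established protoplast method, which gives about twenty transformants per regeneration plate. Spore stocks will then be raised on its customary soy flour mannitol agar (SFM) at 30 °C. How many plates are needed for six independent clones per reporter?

A wild strain paired with a default medium invites caution, since yields assumed from other strains can be badly wrong. In a first conjugation, SFM may give no exconjugants at all, and casein starch agar should be run beside it.

Although that effect is unexplained, it concerns the agar on which donor and recipient mate. This plan contains no mating. The DNA enters protoplasts by a method whose yield in this isolate is known, and SFM serves only to grow clones already obtained. There is no mating agar or donor to compare.

Ordinary arithmetic therefore applies. Two plates per reporter should give about forty candidates, a comfortable margin. Pour eight regeneration plates and one for a control without DNA, verify six clones per reporter, and raise their spores on twenty-four SFM plates.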